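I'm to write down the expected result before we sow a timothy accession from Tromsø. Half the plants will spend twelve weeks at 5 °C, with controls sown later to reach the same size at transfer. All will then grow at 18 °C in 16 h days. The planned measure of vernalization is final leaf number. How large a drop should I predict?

A head start in size won't explain any difference, because the groups will be matched at transfer.

What I'm less sure of is predicting a proxy from what I expect of the underlying process. That works only while the process controls the proxy. If another limit intervenes, a large effect can register as almost nothing.

With winter wheat, I'd expect unchilled shoots to keep adding leaves. Unchilled timothy may stop at a modest number without flowering, possibly through stalling or investment in side tillers. If I promise a big drop, its absence will be read as indifference to cold.

My prediction is therefore a small drop or none, which in timothy is compatible with a complete cold requirement. I suspect that chilled plants will head sooner or more fully, though origin is only a rough guide. To find out, I'll make heading date and proportion heading over 100 days the primary measures, and sort tillers into vegetative, elongating and generative, checking doubtful apices. If only chilled plants head, I'll write "cold-requiring at 16 h", since the same accession might flower unchilled at 20 h.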